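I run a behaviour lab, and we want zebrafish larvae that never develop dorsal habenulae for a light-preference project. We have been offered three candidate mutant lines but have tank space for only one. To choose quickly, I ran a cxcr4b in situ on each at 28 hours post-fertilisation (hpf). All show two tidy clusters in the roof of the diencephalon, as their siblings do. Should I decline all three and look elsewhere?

Keep all three for another round of crosses, because the line you want could give exactly this picture. The pineal sits between the habenulae, and its projection neurons express cxcr4b in two clusters at 28 hpf. These can persist when habenular progenitors never form. Even healthy siblings have little or no habenular signal yet, usually confined to the left.

1. Raise each clutch at 28.5°C and fix half at about 36 hpf, waiting longer for mutants that lag.
2. Combine fluorescent cxcr4b in situ with HuC/D antibody and a nuclear dye, then image dorsally by confocal. Identify the pineal by position, since HuC/D also labels habenular neurons.
3. Score the left and right habenulae individually. The timing rests on limited evidence, so verify that virtually every stage-matched sibling is positive.
4. Stain the remaining embryos for brn3a at 48 hpf, keeping the adjacent tectum out of the score.

Give the tank to a line that lacks both habenular markers while retaining retinal cxcr4b and tectal brn3a. Recheck it at your behavioural testing age, because early absence could reflect delay.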